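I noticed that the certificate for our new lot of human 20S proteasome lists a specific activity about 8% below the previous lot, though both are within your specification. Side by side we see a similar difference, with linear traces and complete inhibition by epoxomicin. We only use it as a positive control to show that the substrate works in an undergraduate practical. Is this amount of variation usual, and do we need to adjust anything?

Yes, an 8% difference between lots is normal for purified 20S proteasome, and you don't need to adjust anything. Both lots meet specification, your comparison agrees with the certificates, and linear traces with complete epoxomicin inhibition are just what a positive control should give. Students' pipetting will probably vary by more than that.

For the practical:

- Use the same amount of enzyme as before. If the handout quotes an expected rate, give it as an approximate range.
- Store single-session aliquots at -80°C and keep them on ice once thawed, since repeated freezing and thawing can cost more activity than this lot difference.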